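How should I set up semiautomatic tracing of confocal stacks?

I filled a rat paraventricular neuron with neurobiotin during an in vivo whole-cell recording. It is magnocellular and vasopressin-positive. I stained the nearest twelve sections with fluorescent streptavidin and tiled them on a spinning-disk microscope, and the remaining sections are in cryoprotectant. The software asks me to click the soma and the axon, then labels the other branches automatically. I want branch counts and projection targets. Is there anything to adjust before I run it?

The detail that matters is that single click on "the axon." Vasopressin magnocellular cells can have two to four axon-like processes, so your software could label most of them as dendrites and conceal their targets. Turn automatic labeling off.

1. Seed every process leaving the soma or proximal dendrites, checking neighboring sections too. Several may share one starting point. Trace each to its end before assigning a type. This step matters most.

2. Complete your fluorescence imaging, including vesicular glutamate transporter 2 (vGluT2) on possible axons. If you then want permanent slides, streptavidin already occupies the tracer, so apply biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, and then diaminobenzidine. Treat sections alike so that they shrink alike.

3. Assign types manually. Main axons, possibly two, are beaded and curve laterally past the fornix toward the median eminence. Their branches are collaterals. Other independently arising processes are axon-like if they contain vGluT2, run far at constant diameter, or ramify into thin beaded strings. Beads alone do not qualify, so give short, finely beaded dendritic offshoots an unclassified color.

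4. Stain alternate stored sections outward until label ends, then those between. Fills can exceed 1.4 mm rostrocaudally. Look beside the third ventricle toward the suprachiasmatic nucleus, and in the preoptic area, amygdala and lateral habenula.

5. Wherever tracing stops at the fornix, stria medullaris or internal capsule, inspect the tract and its targets. Signal can resume, but mark such links as inferred.

6. Inspect and save a 100× stack of every origin, because tracer can enter a touching neuron's process. Accept continuous tubes and reject dots of endogenous biotin.

7. Export origins and branch points by class, with and without ambiguous processes, as minimums.

The evidence comes from few cells without confirmed initial segments, so write "axon-like" and let your own tracing decide the number.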